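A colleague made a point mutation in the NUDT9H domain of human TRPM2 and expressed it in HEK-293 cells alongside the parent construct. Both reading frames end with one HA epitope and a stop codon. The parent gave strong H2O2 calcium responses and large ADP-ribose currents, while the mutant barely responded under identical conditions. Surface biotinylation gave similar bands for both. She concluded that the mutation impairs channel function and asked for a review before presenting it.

Her conclusion stands. A tag becomes the suspect when human TRPM2 carries three HA copies at its C-terminus, which nearly eliminates H2O2 responses and strongly reduces ADP-ribose currents without preventing surface delivery. Her constructs already end in one copy and a stop, the arrangement that largely restores function, and the identically tagged parent responds well. No recloning is needed. She should present the usual comparison of calcium responses and peak current divided by capacitance, with the surface blot as evidence that poor delivery does not explain the loss.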